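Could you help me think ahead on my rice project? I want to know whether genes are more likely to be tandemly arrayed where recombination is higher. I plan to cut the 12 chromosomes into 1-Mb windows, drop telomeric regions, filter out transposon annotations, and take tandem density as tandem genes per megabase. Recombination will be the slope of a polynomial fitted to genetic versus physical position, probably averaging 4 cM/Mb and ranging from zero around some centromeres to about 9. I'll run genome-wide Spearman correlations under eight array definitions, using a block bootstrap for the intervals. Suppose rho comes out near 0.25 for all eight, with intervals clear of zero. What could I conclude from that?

You could conclude that windows with higher recombination tend to contain more tandem genes per megabase. You could not yet conclude that a gene in those windows is more likely to be tandemly arrayed, which is your question.

The difficulty is the denominator. Tandem genes per megabase equals total genes per megabase multiplied by the fraction that are tandem. In rice, gene density and recombination are both low around centromeres and higher along the arms. If exactly 15% of genes were tandem everywhere, a window with 50 genes would hold about 8 and a window with 140 would hold 21. That gradient could readily give a rho of 0.25 with no change in any gene's chance of being tandem. Filtering transposon annotations does not fix this, because their DNA still occupies the window. All eight definitions share the problem, and the bootstrap only measures how precisely you have estimated the same confounded association.

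Might the zero-recombination windows create the correlation by themselves? Spearman uses ranks, so their extreme values carry limited weight. As a rough calculation, if 15 of about 350 windows ranked lowest on both variables and the rest showed no relationship, rho would be about 0.12. Reaching 0.25 would take around 30 such windows, which is a lot if only some centromeres reach zero. They could contribute, largely because they are gene-poor, but dropping them would leave the gene-density gradient across the remaining windows.

Change the response to the proportion of genes that are tandem. Model tandem counts out of total genes per window against recombination, using a beta-binomial or quasi-binomial model because genes in an array are not independent, and keep your block bootstrap. A positive slope across the eight definitions would support the association you care about. A flat slope with a narrow interval would indicate that the original correlation mainly reflected where the genes are.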